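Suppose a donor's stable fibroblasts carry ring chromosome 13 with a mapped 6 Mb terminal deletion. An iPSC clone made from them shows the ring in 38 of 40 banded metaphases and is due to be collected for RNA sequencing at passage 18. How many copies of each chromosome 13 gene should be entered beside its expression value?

An expression value pools RNA from the whole harvest, so the matching dosage is the mean copy number in those cells. The donor's map predates them, and ring-bearing iPSCs can acquire new losses and gains. The metaphase count shows that dividing cells have a ring, but banding can greatly understate changes in its content. Neither supplies the mean.

A copy-number array on DNA from that harvest does. If a fraction fₖ of cells has k copies of a segment, the mean is C = Σ k × fₖ. With a calibrated signal and a two-copy reference, the array reports L = log2(C/2). Rearranging gives

C = 2 × 2^L.

Thus L = −1 means one copy, even where the donor had two. L = −0.42 means about 1.5 copies, without identifying which cells carry the loss.

Split the passage 18 harvest, array its DNA, and read the profile against the donor's and the 40 metaphases. Keep the donor's breakpoint if they match. Otherwise, first try relabelling the clone with each segment's measured C.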